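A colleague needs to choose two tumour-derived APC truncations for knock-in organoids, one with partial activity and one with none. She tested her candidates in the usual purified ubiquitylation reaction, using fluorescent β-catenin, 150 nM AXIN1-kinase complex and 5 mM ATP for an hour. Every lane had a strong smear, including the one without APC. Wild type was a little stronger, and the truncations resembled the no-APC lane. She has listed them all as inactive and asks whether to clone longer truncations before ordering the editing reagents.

She should hold off on both, because her partial allele may already be in the freezer. With fully active kinases, AXIN1 alone drives so much ubiquitylation that even wild-type APC adds little. Half of that small gain is easily lost in gel variation, so her proposed null could also be partly active.

The choice should rest on a repeat with GSK3 partially inhibited in every comparison tube. CHIR-99021 may sound like a negative control, but at about 5 µM against 5 mM ATP it only slows the reaction. The no-APC reaction suffers most, which can stretch wild-type stimulation to roughly sixfold.

She should mix 1 µM phosphatase-treated fluorescent β-catenin, 150 nM AXIN1-GSK3β-CK1α, 200 nM APC, 100 nM neddylated SCF-βTrCP, E1, UBCH5 and ubiquitin, adding inhibitor before the ATP. Since the suggested dose is thinly supported, she should first try wild type and no APC at 0 to 20 µM, with equal DMSO, for 15, 30 and 60 minutes. Kinase-dead GSK3β supplies the negative control.

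For each lane, f is the share of β-catenin fluorescence above the mono- and di-ubiquitylated bands, short chains included. She wants the highest wild-type to no-APC ratio that leaves a readable baseline and unspent substrate, probably near 5 µM and 30 minutes. All candidates and both references then go through that condition in three independent experiments, scored as [f(variant) − f(no APC)]/[f(wild type) − f(no APC)]. A phosphodegron blot and a 60-minute sample should support the same grouping.

She can then take her partial allele from the middle tier and her null from those near zero. Truncations keeping some β-catenin-binding repeats are the likeliest intermediates, while one lacking them all should give no stimulation. Both choices still need checking in cells, since purified components miss defects that depend on other cellular factors.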